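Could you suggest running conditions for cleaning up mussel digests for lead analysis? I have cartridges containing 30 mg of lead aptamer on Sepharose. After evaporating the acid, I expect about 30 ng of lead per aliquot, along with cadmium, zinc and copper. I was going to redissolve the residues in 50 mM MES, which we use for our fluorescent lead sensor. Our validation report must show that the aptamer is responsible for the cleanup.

Take up your residues in 5 mM MgCl₂ instead, and confirm pH 6.0, because leftover acid easily shifts this unbuffered solution. MES lets metals stick to the backbone and beads, giving you convincing lead recovery with little cleanup. Magnesium chloride keeps that sequence-independent retention low.

Begin with mixed standards on two cartridges, yours and one bearing alternating guanine and thymine. With solutions at 4 °C, pass 5 mL of the magnesium medium, your 1 mL sample, and a full 5 mL wash of the medium. Switch to room temperature and apply 250 µL of 1 mM EDTA, pH 6.0, three times, pausing seven minutes with each.

Assay each metal in the flow-through, wash and eluate. You are looking for around 80% lead recovery from the aptamer, only around 10% from the control, and most cadmium and zinc gone before elution. A high control calls for more washing or another look at the medium.

Next, repeat with spiked digests, since the mussels contribute salts that could undo the discrimination. Plan on copper remaining with your lead.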